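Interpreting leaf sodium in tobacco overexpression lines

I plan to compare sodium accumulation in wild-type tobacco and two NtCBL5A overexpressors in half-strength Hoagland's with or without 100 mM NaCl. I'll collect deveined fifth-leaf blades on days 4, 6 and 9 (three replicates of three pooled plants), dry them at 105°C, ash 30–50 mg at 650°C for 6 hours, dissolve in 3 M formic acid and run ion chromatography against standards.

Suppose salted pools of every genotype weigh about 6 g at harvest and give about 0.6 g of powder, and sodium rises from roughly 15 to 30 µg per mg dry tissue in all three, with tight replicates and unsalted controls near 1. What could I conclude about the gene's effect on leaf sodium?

Sodium reaching the fifth leaf is divided among veins, cell walls, cytosol and vacuoles. Deveining removes the major veins, and grinding averages everything else. A gene could therefore alter sodium compartmentation considerably without changing this measurement, which limits the claim to total blade sodium.

Drying removes no sodium, but a dry-weight basis could mislead if genotypes differed in biomass or water content. Here they match: each pool has 0.6 g of dry matter and 5.4 g of water. Each thus goes from about 9 to 18 mg of sodium, or roughly 70 to 145 mM in tissue water, so the similarity holds per blade and per unit water too.

Ashing at 650°C could volatilize some sodium chloride, although its vapour pressure is low at that temperature. Concealing even a 25% excess would require both overexpressors consistently to lose an extra fifth of their sodium relative to wild type, which is unlikely for similar tissue ashed together. The remaining sodium salts dissolve readily in formic acid, and roughly 0.5 to 1.5 mg per sample is ample for chromatography after dilution. The low unsalted values show that background is small.

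The supported conclusion is that NtCBL5A overexpression has no appreciable effect on bulk sodium accumulation in fifth-leaf blades over days 4 to 9 at 100 mM NaCl, with levels doubling in all three genotypes. Any difference in salt injury in those blades would not be explained by greater total sodium, while effects on its distribution or on tissue sensitivity remain open.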